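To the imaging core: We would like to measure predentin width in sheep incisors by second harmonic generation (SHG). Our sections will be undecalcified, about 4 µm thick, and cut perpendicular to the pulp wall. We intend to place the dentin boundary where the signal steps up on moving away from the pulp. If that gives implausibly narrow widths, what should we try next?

Reply: Oblique cutting is the usual suspect for odd widths, but your perpendicular sections take care of that.

We would question the assumption that the more mature material gives more light. Maturation can alter optical properties along with structure, so the step may run either way. If predentin is the brighter layer, your upward step would fall near its pulp-facing edge, and most of it would be counted as dentin.

There is modest evidence for such a reversal in thin undecalcified bone, where deep osteoid gives stronger SHG than mineralized tissue despite far fewer fibrils, possibly through attenuation by mineral. Predentin is built differently, so we can only suspect it here. To find out, let us image both layers in one unsaturated frame, then collect backscattered electrons from that very section. Bone images are registered on osteocyte lacunae, but for dentin we would try distinctive tubules, avoiding the pulp edge. We would then measure predentin from the mapped mineral boundary, whichever side proves brighter.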